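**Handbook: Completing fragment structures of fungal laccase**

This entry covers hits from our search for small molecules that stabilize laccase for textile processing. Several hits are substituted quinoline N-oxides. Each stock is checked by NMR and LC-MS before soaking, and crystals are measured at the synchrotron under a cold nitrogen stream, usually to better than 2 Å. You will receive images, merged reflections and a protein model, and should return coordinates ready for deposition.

Ordinarily you would generate restraints from the catalog compound and leave its bonds unquestioned. That assumes the molecule survived the experiment. A quinoline N-oxide's oxygen can migrate to carbon even in a cold crystal, with the 2-quinolone the likeliest product, and the wrong isomer may still refine tidily. Evidence is too scant to say how often, so check each hit.

1. Calculate a difference map with no ligand or waters in the site. If a ligand was already built, use a simulated-annealing omit map to reduce model bias.
2. Place the ring using its fused outline and substituents. Try the flipped pose, since a wrong orientation can mimic a moved atom.
3. Identify the ring atom carrying oxygen density. This step matters most, because checking only for oxygen loss overlooks relocation. After N-oxide refinement, a lone negative peak on oxygen suggests loss. An additional positive peak 1.2–1.4 Å from a neighboring carbon suggests migration.
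4. Where migration is plausible, refine both candidates identically with separate dictionaries, expecting about 1.30 Å for N–O and 1.24 Å for lactam C=O. Compare nearby difference peaks, oxygen B-factors against the ring, and hydrogen-bond partners, since the lactam nitrogen is a donor. R-free barely responds to one atom. Build a mixture only when both sites have density.
5. Compare early and late frames if completeness permits, because growth with dose would implicate X-rays, so far only an inferred cause. Unchanged maps leave rapid or earlier conversion open. Chromatography of unexposed crystals or drops can help, whereas intact mass is the same for both isomers.
6. Deposit what the density supports under its own chemical definition, and report both the soaked and modeled compounds, so that nobody credits the fragment's activity to a product's contacts. Keep the N-oxide if oxygen sits on nitrogen. If the map is indecisive, keep it and record the uncertainty.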